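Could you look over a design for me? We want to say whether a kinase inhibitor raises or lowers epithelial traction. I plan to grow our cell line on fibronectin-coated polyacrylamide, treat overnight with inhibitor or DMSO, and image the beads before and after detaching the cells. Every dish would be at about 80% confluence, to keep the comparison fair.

Add fully closed sheets to both arms, because a fair comparison at one coverage can have the opposite sign at another. Ureteric bud line cells on 25 kPa gels show this with U0126: treated traction lies below control at about 80% and above it at 100%. The controls differ nearly threefold, while treated cells hold steady.

To learn whether your system does likewise, seed two densities and run all four conditions together, matching culture time and exposure. Plot unnormalized traction to identify the group that moves, and write one conclusion per coverage.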